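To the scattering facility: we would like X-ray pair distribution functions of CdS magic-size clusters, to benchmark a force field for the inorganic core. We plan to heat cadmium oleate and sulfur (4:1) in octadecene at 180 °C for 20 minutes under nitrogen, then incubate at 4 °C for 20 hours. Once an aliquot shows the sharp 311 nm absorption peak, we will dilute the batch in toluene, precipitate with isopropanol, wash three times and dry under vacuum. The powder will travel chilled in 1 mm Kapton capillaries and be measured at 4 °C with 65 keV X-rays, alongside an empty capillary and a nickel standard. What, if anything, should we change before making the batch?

Your synthesis has a sensible logic, with heating to form precursors and cold incubation to let the clusters develop. The 65 keV beam should give enough range in Q, and the nickel and empty capillary cover instrument response and container scattering. It would be easy to approve the plan as written.

Suppose, though, that you obtained a beautiful pair distribution function that later proved to be the wrong benchmark. Warming seems an unlikely culprit, given chilled transport and measurement. Beam damage is possible, but absorption is modest at this energy. Oleate chains scatter weakly beside cadmium and sulfur, so they should not obscure the core. Leftover cadmium oleate matters more with a 4:1 feed, although the washes should reduce it and its strongest contributions should lie at short distances.

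The explanation I find hardest to dismiss is that the powder no longer contained the cluster you identified. Your only identity check comes before dilution, precipitation, three washes and drying. In a particle this small, most atoms are at the surface, and ligand binding helps determine the core structure. Isopropanol can hydrogen-bond to carboxylates and remove cadmium oleate, while vacuum drying changes that environment again. Either could favor another isomer or encourage fusion, and cooling would not necessarily prevent it.

Results on such changes during workup differ between laboratories, so I cannot say that your clusters will convert, but the risk is substantial and the scattering would not reliably warn you. A rearranged cluster would still give plausible Cd–S and Cd–Cd distances, and you could end up adjusting the force field to match the wrong species. Redissolving the powder is not a secure test either, because a reversible change could disappear in toluene.

I would keep the synthesis and beamline settings, but make the full batch conditional on a small trial of the complete workup. Record the absorption of that dried solid, cold and as a thin smear or by diffuse reflectance, and proceed only if the sharp feature remains near 311 nm without a new band or red tail. Repeat that measurement on the shipped powder at the beamline. I am confident this change is worthwhile, though uncertain whether the isopropanol workup will pass.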